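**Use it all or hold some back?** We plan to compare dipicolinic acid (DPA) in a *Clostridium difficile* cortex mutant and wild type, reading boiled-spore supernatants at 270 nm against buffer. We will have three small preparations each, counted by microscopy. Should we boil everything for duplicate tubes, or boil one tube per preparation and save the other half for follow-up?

**Best answer.** Losing replication might seem the danger, but three preparations preserve that either way. The weak point is identifying a substance by its wavelength alone, since anything overlapping gets added to it. Insect microscopists tend to overcount the elastic protein resilin that way, because neighbouring cuticle shares its blue fluorescence. Here, other absorbers in the extract would be counted as DPA, and duplicates could agree on a falsely normal mutant.

Take the second option, but use the saved half straight away. Spores with negligible DPA can give high A270 without boiling, so matching boiled values settle nothing. Hold that half at 37°C during the hour's boil, pellet both, and subtract within each preparation. Then confirm both supernatants by terbium fluorescence, exciting at 270 nm and reading at 545 nm against DPA standards.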